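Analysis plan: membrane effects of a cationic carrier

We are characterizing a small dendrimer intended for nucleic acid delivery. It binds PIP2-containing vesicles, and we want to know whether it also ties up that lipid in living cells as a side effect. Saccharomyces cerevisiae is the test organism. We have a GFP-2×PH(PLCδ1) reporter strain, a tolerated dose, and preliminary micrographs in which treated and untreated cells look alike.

The preliminary images will not be used to clear the material. The reporter binds PIP2 tightly and probably shields it, so normal cells can retain labeling while a binder disrupts the lipid's functions. The primary analysis will therefore use cells with partly reduced PIP2.

Reporter strains will carry galactose-inducible myristoylated p110α, which converts PIP2 to PIP3, or its kinase-dead counterpart. Raffinose cultures will receive 2% galactose for five hours, with or without dendrimer. The active enzyme alone must give intermediate labeling, or induction will be adjusted.

We will score over 100 cells per group in each of at least three experiments. For each strain, we will subtract the treated percentage of membrane-labeled cells from the untreated percentage. Sequestration predicts a larger difference with active enzyme.

Growth on galactose plates will provide a probe-free check. The dendrimer should inhibit cells expressing soluble p110α, which is harmless alone, more than kinase-dead cells.

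Because the precedent is limited to neomycin, we will include it as a reference. Agreement will indicate reduced availability, and total PIP2 measurements will distinguish sequestration from depletion.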